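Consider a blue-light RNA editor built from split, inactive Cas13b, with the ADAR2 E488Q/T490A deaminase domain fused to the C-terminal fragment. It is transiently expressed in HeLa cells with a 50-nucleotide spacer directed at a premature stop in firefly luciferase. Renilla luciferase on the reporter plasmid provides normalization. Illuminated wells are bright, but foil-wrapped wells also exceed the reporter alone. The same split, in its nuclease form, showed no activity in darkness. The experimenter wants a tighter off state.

The usual response is to shorten the spacer so that it anneals less on its own, but this usually removes little leak and may sacrifice induced editing. Unlike the split nuclease, the intact deaminase is always active. When hyperactive and overexpressed, it can repair the reporter without any guide.

At matched deaminase expression, measure the reporter alone (R), the reporter with the deaminase-bearing fragment (A), that mixture plus guide (G), and the complete editor in darkness (D) and light (L). A−R approximates guide-independent editing, G−A the guide's contribution, and D−G dark reassembly.

If (A−R)/(D−R) is large, change the deaminase first. E488Q/T490A tends to raise both induced editing and leak, so compare it with E488Q and wild type. Choose the highest L/D that still gives enough editing, and confirm by sequencing RT-PCR products. Redesign the guide to reduce leak only if G−A is substantial, and revisit the split if D−G is.

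Evidence for this ranking is limited to transient overexpression with one reporter, so let these measurements decide.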